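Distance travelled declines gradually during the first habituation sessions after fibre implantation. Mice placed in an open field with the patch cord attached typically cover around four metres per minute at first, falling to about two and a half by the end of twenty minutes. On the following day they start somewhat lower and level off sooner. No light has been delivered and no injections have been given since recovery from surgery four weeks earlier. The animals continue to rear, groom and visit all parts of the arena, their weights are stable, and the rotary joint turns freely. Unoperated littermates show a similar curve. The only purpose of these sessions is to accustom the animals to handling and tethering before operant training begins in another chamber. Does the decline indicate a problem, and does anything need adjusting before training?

No, this is normal habituation, and nothing needs adjusting. Mice explore most when an arena is new and slow down as it becomes familiar. Starting lower and levelling off sooner the next day shows that they remember it, and the distances you describe are reasonable for an open field.

The similar curve in unoperated littermates is your best evidence that neither surgery nor tethering is causing the decline. Continued rearing, grooming and use of the whole arena, together with stable weights, also indicate that they are tolerating the setup well.

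I'd move on to operant training as planned. Two or three sessions of this length are usually enough, provided the mice accept connection calmly and move freely afterwards. There is no need to wait for a flat curve, because some decline within each session persists even in experienced animals.

Keep the same handling and connection routine, and on the first day check that the cord lets them reach the levers or nose ports and any reward magazine, without hanging low enough to chew. Expect exploration to rise again briefly in the new chamber before they settle into the task.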